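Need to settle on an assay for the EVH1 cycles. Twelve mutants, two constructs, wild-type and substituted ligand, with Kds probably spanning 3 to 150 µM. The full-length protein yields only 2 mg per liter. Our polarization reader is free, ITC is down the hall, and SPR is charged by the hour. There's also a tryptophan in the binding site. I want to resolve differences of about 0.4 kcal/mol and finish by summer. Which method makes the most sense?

Use competition fluorescence polarization. You have 52 affinities to measure, including wild types, and competition lets inexpensive unlabeled peptide cover the weak end while sparing your full-length protein.

- Make one fluorescein tracer from the tightest ligand available, and use it at 10 to 20 nM in 20 µL wells in black, low-binding 384-well plates with 0.01% Tween 20.
- Measure its Kd directly for every protein variant, since the mutations will affect tracer binding too.
- For competition, hold protein near that Kd and run 12 to 16 twofold dilutions of each unlabeled ligand, starting around 2 mM. Adjust the stock pH, because residual TFA matters at these concentrations.
- Fit an exact competitive binding model, since IC50 ratios can mislead when binding depletes the ligand.
- Put both ligands and the wild-type protein on the same plate, and repeat on three days.

A 0.4 kcal/mol coupling is about a twofold effect. With 10% error on each of four Kds, the cycle error is about 0.12 kcal/mol, or 0.17 for a difference between constructs, so that is the precision to aim for.

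If your ligand is a minimal motif from a larger partner, also order a longer, natively extended pair, unlabeled. Repeat the cycles you intend to interpret, plus a couple of additive ones, in both constructs. Coupling belongs to the whole complex and may change with peptide length even when affinity barely does, so check that a difference persists before attributing it to the rest of the protein.

For a 50 kDa protein at 10 µM, a hundred wells use 1 mg, so budget one to two liters per full-length variant, including the direct titration. Mutants that bind the tracer weakly will need considerably more, which makes a tight tracer your best investment.

Pilot the wild type and your weakest expected mutant in both constructs for the first two weeks. If the polarization window is poor, try tryptophan titration with 1 to 2 µM protein, exciting at 295 nm and correcting for dilution and inner filtering. It is slower but economical with protein, and works best if the ligand lacks tryptophan and the other tryptophans do not swamp the change.

Use ITC to confirm two or three key cycles in the isolated domain. I would skip SPR, since these interactions will probably be too fast to yield kinetics for your money.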